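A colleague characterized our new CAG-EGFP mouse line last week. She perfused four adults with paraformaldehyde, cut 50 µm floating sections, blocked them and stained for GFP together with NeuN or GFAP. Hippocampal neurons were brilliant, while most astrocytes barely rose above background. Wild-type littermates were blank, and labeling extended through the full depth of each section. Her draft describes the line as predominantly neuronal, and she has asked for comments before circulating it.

The description is premature. In aldehyde-fixed brain, astrocytes that express GFP can stain weakly beside bright neurons, probably because fixation masks epitopes and thin, dim processes drop below detection first. Neither blank littermates nor good penetration would reveal that loss.

She should repeat the stain with heat retrieval. Split adjacent sections from each mouse, including the wild types, into two sets. Before blocking, heat one set at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine. Cool it, rinse in phosphate buffer, then immunostain and image both sets identically. Take each set's threshold from its own wild-type sections, and check that morphology and markers survived.

Next, compare the fraction of GFAP-positive cells that are also GFP-positive. If heating raises it while the wild types stay blank, the first stain undercounted astrocytes, and she should use retrieval throughout. Evidence for this effect is limited and qualitative, so her paired sections should decide. If they show no gain, she can keep her original protocol.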